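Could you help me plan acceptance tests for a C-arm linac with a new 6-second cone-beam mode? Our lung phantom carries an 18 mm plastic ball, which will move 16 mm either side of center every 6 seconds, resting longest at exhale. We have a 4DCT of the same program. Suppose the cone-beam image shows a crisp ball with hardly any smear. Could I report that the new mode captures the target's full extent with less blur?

No, because a ball traveling 32 mm should leave an envelope about 50 mm long. On any scanner, a scan lasting about one breath can under-represent briefly occupied positions. On one ring-gantry system, the envelope of a small phantom target can collapse almost to the target itself. Your machine's limit may differ, so measure it.

1. Take three fast scans and one of about 60 seconds, using your smallest target and largest exhale-weighted motion. The slow scan is the essential comparison.
2. Have someone contour them blind at your usual threshold and at a lower one.
3. Register on the phantom body, and compare the contours with the programmed path and the 4DCT maximum intensity projection.
4. If only the lower threshold recovers the path, revise and validate your contouring.
5. If only the slow scan recovers it, repeat at smaller amplitudes to find where the fast mode becomes adequate.

Report a crisp ball as a failure to show the motion. For large excursions, specify the slow scan and keep the internal target volume defined on 4DCT.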